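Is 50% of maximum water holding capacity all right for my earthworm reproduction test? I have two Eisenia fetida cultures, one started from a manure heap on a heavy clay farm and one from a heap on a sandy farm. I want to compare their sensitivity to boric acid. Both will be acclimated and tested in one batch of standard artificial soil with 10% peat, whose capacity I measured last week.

Yes, go ahead. Percentages become misleading when the vessels contain natural soils, especially fine ones, which bind water tightly and need extra wetting to reach the same suction as artificial soil. Your worms come from different farms, but they will all live in the same artificial substrate, for which 40–60% works well. Multiply its capacity, in grams of water per gram of dry soil, by 0.50, subtract the existing water content, and multiply by dry mass. Count the boric acid solution toward that amount, and replace evaporation by weighing the vessels.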